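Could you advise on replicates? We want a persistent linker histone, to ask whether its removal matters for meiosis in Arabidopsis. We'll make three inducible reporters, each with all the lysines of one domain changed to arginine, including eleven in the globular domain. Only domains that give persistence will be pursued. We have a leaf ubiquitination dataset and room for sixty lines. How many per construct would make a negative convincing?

Losing your best lines to gametophyte abortion is the usual fear, but inducible expression deals with that. My concern is that each construct bundles many changes into one test. If some of them conceal the effect of another, every replicate inherits the concealment, and repetition only makes the wrong answer look secure.

That can happen with this histone. The globular block can vanish at the normal stage even though it includes a substitution that stabilises the protein on its own. Accumulated changes may make the protein unstable, though the cause hasn't been established. You could abandon the very domain that would supply your persistent variant.

No number of lines lets a negative block exclude its domain, so spend the space on different constructs. Take the three best-supported lysines from the leaf data, and mutate them singly and together. With wild type, that gives five constructs at twelve lines each. Check their abundance before degradation begins, since a mutant that starts dim tells you little by disappearing. Then score the fraction of stage-matched cells retaining signal in each line, and take forward a variant that persists consistently.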